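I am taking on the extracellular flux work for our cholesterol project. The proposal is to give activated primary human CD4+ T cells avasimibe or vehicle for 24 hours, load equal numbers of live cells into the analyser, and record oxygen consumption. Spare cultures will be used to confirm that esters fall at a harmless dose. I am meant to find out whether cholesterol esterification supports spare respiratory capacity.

The detail that matters is that avasimibe is my only handle on SOAT, in the very cells where it also suppresses glucosylceramide synthase (GCS). A day's treatment strips much of the hexosylceramide from the plasma membrane and raises ceramide, without killing the cells. Reading oxygen consumption changes none of that, so the controls belong on my first plate.

First, I need a cleaner way to stop esterification. Pactimibe produces no detectable GCS suppression in these cells. I'll run a dilution series and choose a non-toxic dose that brings esters down to the avasimibe level. Otherwise I could mistake underdosing for evidence against SOAT.

Second, I need to inhibit GCS by itself, so I'll use eliglustat. PDMP would leave me guessing, because in some cell lines it also reduces ceramide kinase activity and causes lysosomal cholesterol build-up.

Third, I'll give each donor four treatments for the same 24 hours: vehicle, avasimibe, pactimibe and eliglustat. All four go on one plate, with equal live cell numbers.

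Fourth, I'll grow enough parallel cells to measure esters and plasma membrane hexosylceramide and ceramide under every treatment. Membrane yield will vary, so I'll take hexosylceramide over ceramide and divide by the matching vehicle ratio. I'll also read the lipids individually to see which one moved.

Finally, I'll calculate spare capacity as maximal minus basal respiration and compare each treatment with vehicle within donors. If pactimibe is the only control to repeat avasimibe's effect, and it leaves both sphingolipids alone, I'll favour esterification. If both controls repeat it, I'll report that both pathways may contribute. If eliglustat is the only one, I'll steer the follow-up towards GCS.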